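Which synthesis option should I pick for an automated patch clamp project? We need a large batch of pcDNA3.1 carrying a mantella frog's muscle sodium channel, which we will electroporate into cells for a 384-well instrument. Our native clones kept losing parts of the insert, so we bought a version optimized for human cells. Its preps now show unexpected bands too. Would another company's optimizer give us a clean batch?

It might not, because optimizers pursue expression and can leave a gene unstable in E. coli. Make sequence divergence the goal yourself. At each position, pick the synonymous codon least like the native one, breaking ties away from your failed purchase. Clean out new repeats and promoter-like motifs, confirm that the protein is identical, and have it synthesized with automatic optimization off. Evidence for this is thin and no safe identity cutoff is known, so go as low as practical, then regrow and fully sequence the plasmid before electroporating.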